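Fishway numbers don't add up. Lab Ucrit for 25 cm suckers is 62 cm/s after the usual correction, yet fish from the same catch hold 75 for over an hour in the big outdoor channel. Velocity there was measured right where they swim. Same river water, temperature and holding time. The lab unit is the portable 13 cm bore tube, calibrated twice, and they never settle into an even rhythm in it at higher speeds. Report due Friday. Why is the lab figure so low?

The tube is most likely cramping the fish, so 62 cm/s underestimates what they can do. A sucker about 4.5 cm deep and 3.5 cm wide fills roughly 9% of that bore. Although under the conventional 10% limit, that could cost enough speed to explain your gap. Water accelerates unevenly around the body, and confined fish rely on faster beats and repeated bursts even when the tail clears the walls. A short section also prevents the burst and glide swimming that fish use near their limit. The uneven rhythm fits confinement. The usual blocking correction allows for the average speeding up of the water, but not for local peaks or restricted movement.

Before Friday, I'd check these in order:

- Film a few fish from above in the tube at 50 to 65 cm/s. Tail sweep levelling off as beats quicken, surging and retreating, wall contact, aborted bursts and fish that quit while still lively point to confinement. The remedy is a larger section, ideally at least 25 cm square and a metre long. That gives about 2% blockage, a sensible target for fishway work, with 5% as a precautionary ceiling.
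- Watch the channel fish at 75 cm/s. Suckers can hold against the bottom with little effort, so count only time spent actively swimming. If they're sitting on the floor, the channel figure overstates their swimming ability.
- Run dye or a thread through the tube at high speed. Swirl or pulsing can upset swimming even when mean velocity is correctly calibrated, and a better honeycomb straightener usually helps.

The size of the bias in suckers is uncertain, so if you can spare two days, run six to eight rested fish in the channel using the lab's speed increments and step durations. That gives you a directly comparable Ucrit.

In the report, give both results with their methods, and describe the tube value as a conservative estimate, probably limited by the apparatus. Don't apply an extra correction to make them agree. Provided the channel fish were really swimming, base the fishway advice on those results, stating that they maintained 75 cm/s for over an hour, how many did so out of those tested, and at what temperature. Leave a margin for smaller fish and colder water during migration. If you can't confirm active swimming in time, use 62 cm/s as a provisional basis.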